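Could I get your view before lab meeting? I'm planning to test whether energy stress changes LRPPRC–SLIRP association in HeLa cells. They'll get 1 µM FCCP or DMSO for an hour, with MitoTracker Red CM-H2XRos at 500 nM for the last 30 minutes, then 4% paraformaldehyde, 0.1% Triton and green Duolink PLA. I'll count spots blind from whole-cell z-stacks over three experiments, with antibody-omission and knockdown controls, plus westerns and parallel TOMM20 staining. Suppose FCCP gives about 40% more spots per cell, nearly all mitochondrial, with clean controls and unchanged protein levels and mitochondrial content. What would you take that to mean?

The question is what, besides association, could turn the same number of complexes into more spots. LRPPRC and SLIRP normally form a tight complex in which each stabilises the other, so there may be little free partner to recruit within an hour. PLA detects only a small fraction of complexes, and a modest shift in that fraction could supply your 40%.

Extra protein or mitochondrial mass won't explain it, given your westerns and TOMM20. Nor will nonspecific amplification, given the omission and knockdown controls, and whole-cell stacks take care of mitochondria moving out of a focal plane. Crowding is harder to dismiss. Spots from abundant proteins merge along tubules, and FCCP fragmentation could separate them, although your existing images should show whether they are packed tightly enough for that.

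What bothers me most is the MitoTracker. Once oxidised, it accumulates according to membrane potential, and you add it after FCCP has collapsed that potential. Control mitochondria will therefore concentrate far more of a thiol-reactive dye, supplied at a hefty 500 nM, in the very compartment holding your targets. It attaches covalently and survives fixation, so it could obscure epitopes, and it might also dim nearby green fluorescence enough to push faint spots below threshold. Either effect would lower the DMSO count and look like a mitochondrial increase with FCCP. All your controls could still pass, because none tests whether genuine complexes are detected equally well in both arms. Swelling after uncoupling could similarly change antibody access to the matrix.

I would read the result as greater PLA detectability after FCCP, with increased association unproven. I'm confident the dye loading will differ, but much less sure that it accounts for the effect. Leave MitoTracker out of the counted samples, and run a parallel PLA using two antibodies against LRPPRC alone to track access and crowding. If the increase persists while that reference stays flat and unsaturated, altered association becomes a reasonable interpretation.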